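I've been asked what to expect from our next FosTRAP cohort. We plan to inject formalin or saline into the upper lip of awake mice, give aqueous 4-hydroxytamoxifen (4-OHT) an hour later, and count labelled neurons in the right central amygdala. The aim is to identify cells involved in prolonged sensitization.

Anaesthetics activate this region, but these mice stay awake, so I can drop that concern.

What bothers me is that our only baseline is itself a procedure. A blank that generates signal conceals part of the real effect. I remember that, in assays of particle capture by bacteria, particles lacking the targeted protein can be stickier than those bearing it, probably through sugar binding, so subtracting them understates capture.

Our sticky blank is the saline injection, because restraint and puncture excite the amygdala too. I expect high control counts and a narrowed gap, though I can't say by how much. We could wrongly dismiss formalin's effect.

I'll time 4-OHT for separation from saline instead of peak Fos. Limited paw data put saline labelling above baseline at two hours and near it at five, when formalin labelling persists. I'll propose five hours, first piloting both delays alongside mice given only 4-OHT.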